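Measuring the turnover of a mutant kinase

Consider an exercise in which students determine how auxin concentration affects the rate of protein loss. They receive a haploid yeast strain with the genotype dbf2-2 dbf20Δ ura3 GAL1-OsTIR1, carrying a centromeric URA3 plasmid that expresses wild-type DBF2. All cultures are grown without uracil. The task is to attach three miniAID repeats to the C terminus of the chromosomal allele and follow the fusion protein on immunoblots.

Before tagging a weakened protein, ask whether survival depends on it. When dbf2-2 alone sustains a dbf20Δ cell, even a single uninduced miniAID repeat is lethal, and CDC14-TAB6-1 must be introduced beforehand to bypass the downstream step. Here the plasmid supplies normal Dbf2 throughout, so ordinary tagging is appropriate. Transform at 25°C while maintaining plasmid selection, and verify that the cassette entered the chromosome and preserved the mutations. Induce OsTIR1 with galactose, add auxin, and blot timed samples for the tag. Continued growth is expected, since the plasmid's product is untagged.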